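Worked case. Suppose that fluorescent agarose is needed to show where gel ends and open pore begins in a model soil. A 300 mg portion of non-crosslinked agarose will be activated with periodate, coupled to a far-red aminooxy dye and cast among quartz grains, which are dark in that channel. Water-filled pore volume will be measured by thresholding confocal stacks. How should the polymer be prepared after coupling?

Mineral autofluorescence, the usual concern in such images, can be dismissed because these grains give no far-red signal.

More important is that a stain will define the boundary of the material in which it was applied. A porous solid may retain surplus stain through many washes and afterwards leak it into adjoining spaces, making the solid appear larger than it is.

Agarose retains even water-soluble dyes, probably through its hydrogen-bonded network. After an overnight water soak, nearly all of a far-red signal can be mobile, and aqueous washing can remain incomplete for weeks. Dye seeping into the pores could lift them above the threshold, so that pore volume would be underestimated.

The effective treatment takes the gel apart, and leaves no detectable mobile dye. Working away from light with solvent-resistant filters, rinse the 300 mg with 200 mL water, 300 mL acetone and 10 mL DMSO. Dissolve it completely in 40 mL DMSO, then add acetone until precipitation ends. Filter, rinse with 200 mL acetone and soak overnight in 400 mL. Rinse with 100 mL water and 200 mL acetone, and air-dry for two days.

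Judge the product by photobleaching a recast 1.5% gel, since clean washings cannot reveal what remains inside. Follow several 10 µm spots for 500 seconds, and one for 1–2 hours. The intensity regained at the plateau, divided by the intensity bleached away, estimates the mobile fraction. Accept the batch when this is indistinguishable from zero.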